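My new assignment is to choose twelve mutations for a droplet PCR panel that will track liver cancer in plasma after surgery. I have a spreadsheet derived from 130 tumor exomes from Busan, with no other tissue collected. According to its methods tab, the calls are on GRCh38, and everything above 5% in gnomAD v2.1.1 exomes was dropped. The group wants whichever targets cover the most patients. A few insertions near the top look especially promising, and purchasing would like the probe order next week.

Sorting by patient count could put inherited polymorphisms at the top of my order, and those assays would stay positive in a cured carrier. The 5% filter only removed alleles that the old release lists. Very common ones can be entirely absent, so I need to rebuild the spreadsheet before ranking it.

First I will retrieve the unfiltered calls, normalize them and attach current East Asian frequencies, leaving missing entries marked as missing. I will drop a variant if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. I expect the exome upgrade to do the most, removing perhaps a quarter more variants, with smaller gains from the other sources. The Korean panel alone would not be enough.

That expectation rests on little evidence and may vary with ancestry, build and quality filters. I will therefore put the same calls through both releases and compute 100 × (new removed − old removed) / old removed. Breaking the gain down by variant type, and by formerly absent versus formerly under 5%, will show what we were missing.

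Next I will look up the most recurrent survivors and all proposed targets in a second Korean resource, starting with any of those insertions that remain.

I could also throw away good targets. I will inspect quality flags and allele numbers for removed variants, especially those common only in gnomAD exomes. If I can borrow Korean normal exomes, I will process them identically and compare classifications, revisiting removals that are uncommon there.

Finally, for each candidate I will divide the number of carriers with a 40–60% allele fraction by the total number of carriers. Above one half, I flag it as possibly germline. Many may still be flagged. I will rank the rest provisionally and request matched normal tissue, which we need to confirm that any target is somatic.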